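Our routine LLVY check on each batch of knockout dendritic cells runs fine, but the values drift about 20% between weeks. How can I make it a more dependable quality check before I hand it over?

Run a frozen reference lysate on every plate and report each batch as a percentage of it. Drift of 20% is common in raw fluorescence, and this corrects most of the assay's share.

- Make one large pool and store single-use aliquots at −80 °C.
- Aliquot one substrate lot, and fix the gain, temperature and protein load.
- Use linear slopes from triplicates, subtracting a control with 1 µM epoxomicin.
- Include free AMC to reveal reader drift.
- Standardize harvest day and maturation state, the likely culprits if batches vary while the reference holds steady.

If the knockout is PA28 or LMP7, blot each batch too, since LLVY cleavage can miss either loss. This varies between labs and preparations, so check yours against wild-type cells.

Set acceptance limits from about ten runs, repeating anything beyond two standard deviations. Before handing over, have your successor run the written protocol alongside you on the same lysates.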